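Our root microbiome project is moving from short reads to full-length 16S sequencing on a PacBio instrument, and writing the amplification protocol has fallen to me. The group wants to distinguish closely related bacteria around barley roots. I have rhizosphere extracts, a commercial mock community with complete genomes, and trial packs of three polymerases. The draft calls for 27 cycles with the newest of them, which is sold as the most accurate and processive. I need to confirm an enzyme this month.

Changing the sequencer leaves the PCR problem intact. I am still copying many related templates together, so a strand left unfinished in one cycle can prime on another organism's gene in the next. Circular consensus sequencing will then read that chimera very accurately.

The fidelity claim tells me about misincorporation, and neither it nor processivity guarantees fewer chimeras. Denoising should remove most wrong bases, but a chimera caller will miss some hybrids, and those could pass for the close relatives we hope to distinguish. Measured chimera formation therefore deserves the most weight.

With short V4 amplicons, enzymes can differ severalfold, and KAPA HiFi and AccuPrime are reasonable starting candidates. That evidence is limited and may not carry over to the whole gene, or to other formulations under the same brand, so I need my own measurements.

1. I will amplify the mock and several root extracts with each enzyme at 27, 24 and 20 cycles, recording yield and primer dimers, and sequence them with separate barcodes.
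2. I will collect every distinct 16S copy in the mock genomes, so that real variation between operons is not scored as an artefact.
3. I will generate all two-parent chimeras of those references and flag mock reads at least three bases closer to a chimera than to any single reference. The chimera percentage is 100 times flagged reads over total reads.
4. I will work out base error rates on the other reads, both raw and denoised, to keep the two artefacts separate.
5. I will put the same mock reads through our normal caller and see what share of the flagged ones it finds. Removing very little could simply mean detecting very little.
6. I will pick on chimeras, denoised errors and usable yield, take the fewest cycles that supply enough library, and record a new quality baseline.

My result will apply to each enzyme together with its buffer and programme, so the protocol must fix all three.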